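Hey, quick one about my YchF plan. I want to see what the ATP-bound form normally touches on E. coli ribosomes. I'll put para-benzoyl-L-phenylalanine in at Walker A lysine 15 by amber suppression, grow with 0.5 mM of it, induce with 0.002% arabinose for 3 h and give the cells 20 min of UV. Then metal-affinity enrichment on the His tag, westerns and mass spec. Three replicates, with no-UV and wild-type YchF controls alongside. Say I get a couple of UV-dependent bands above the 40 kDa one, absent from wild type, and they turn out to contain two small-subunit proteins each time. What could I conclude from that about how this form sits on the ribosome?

The obvious reading is that ATP-bound YchF sits on the small subunit with residue 15 against those two proteins. Reproducible bands that need both UV and the cross-linker would be good evidence of real cross-links.

The trouble is the position. A bulky substitution on an exposed surface is often tolerated, but the Walker A lysine points into the nucleotide pocket, where it contacts ATP's beta and gamma phosphates. Replacing it with benzoylphenylalanine removes that charge and puts two aromatic rings where the phosphates belong. I'd expect it to cripple ATP binding, and it may distort the surrounding fold. Every molecule that can cross-link carries this change, so your bands would come from protein that is probably nucleotide-free. Neither control reveals that, since both lack cross-links whatever state the mutant is in.

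So you could conclude that this mutant comes close to two small-subunit proteins, but not how the ATP-bound form sits. The contacts might be shared with normal YchF, but this experiment can't tell you.

I'd keep lysine 15 and move the probe to a few exposed positions outside the nucleotide-binding motifs, then check that those variants still bind ATP and ribosomes. Because YchF cycles between states in cells, assign contacts to the ATP form by cross-linking purified protein and ribosomes with AMP-PNP, compared with ADP and no nucleotide.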